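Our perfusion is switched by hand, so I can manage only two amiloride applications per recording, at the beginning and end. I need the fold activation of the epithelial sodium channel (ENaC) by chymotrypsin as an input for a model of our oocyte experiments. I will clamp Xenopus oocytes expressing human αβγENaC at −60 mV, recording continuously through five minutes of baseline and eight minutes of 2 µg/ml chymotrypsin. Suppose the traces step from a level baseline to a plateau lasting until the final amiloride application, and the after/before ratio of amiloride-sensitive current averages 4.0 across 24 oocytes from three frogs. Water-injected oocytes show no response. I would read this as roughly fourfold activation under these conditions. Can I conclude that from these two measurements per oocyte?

The required quantity is ENaC current after chymotrypsin divided by ENaC current before it. Two amiloride applications suffice if each measures a steady state, each subtraction isolates ENaC, and the change between them is due to the protease.

The first concern is drift, since ENaC current can run down and two isolated readings would not reveal it. Here, however, the readings are joined by a continuous trace. Five level minutes exclude appreciable drift beforehand, and the sustained plateau shows that the final reading captures neither an unfinished rise nor a decaying peak. A spontaneous step timed to protease addition across 24 oocytes is not credible.

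The next concern is current through other pathways. Each state has its own amiloride subtraction, so leak need not be identical at the beginning and end. A protease-activated endogenous conductance would also be expected in water-injected oocytes, which show no response. Incomplete washout of the first amiloride application would appear as a creeping baseline, and cleaved ENaC remains amiloride-sensitive, so the final subtraction is still valid.

The driving force could also change. Voltage is clamped, but a larger inward current loads the oocyte with sodium faster, which can shift the reversal potential and promote feedback inhibition. Both effects accumulate while the current flows, so a substantial contribution would make the plateau sag. Hiding that sag would require continuing activation to cancel it closely for minutes across the recordings, which is implausible given a step followed by a flat trace.

Finally, the ratio must mean what the model needs it to mean. It measures the change in macroscopic ENaC current, without separating increased opening of active channels from recruitment of nearly silent ones. The proposed reading makes no claim about that mechanism, and the model describes the same oocyte system. Three frogs give limited precision on variation between batches, but are adequate for an approximate value.

Further amiloride applications would only resample states already shown to be stable. The two measurements per oocyte support roughly fourfold activation under these conditions, and the experiment can proceed as planned.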